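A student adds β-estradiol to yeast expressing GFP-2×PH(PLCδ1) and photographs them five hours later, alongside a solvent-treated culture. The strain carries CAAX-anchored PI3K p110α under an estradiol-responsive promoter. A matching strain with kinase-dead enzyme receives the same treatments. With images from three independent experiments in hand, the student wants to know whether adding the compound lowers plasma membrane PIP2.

This reporter can mislead when a compound must compete with it for PIP2. Neomycin, for example, can leave labeling intact, probably because the probe shields the lipid, and revealing its effect calls for partly lowering PIP2 beforehand.

Here, however, estradiol switches on an enzyme that converts PIP2 to PIP3. The compound does not have to bind the lipid, and CAAX-anchored p110α depletes PIP2 strongly enough to release the reporter. The ordinary comparison is appropriate, and the existing images are sufficient.

Code the files so that scoring is blind. Classify over 100 cells per condition in each experiment as having or lacking plasma membrane labeling. Subtract the estradiol percentage from the solvent percentage, and report the mean difference and its uncertainty across experiments. Do the same for the kinase-dead strain, which controls for the hormone and for protein expression.

A marked loss confined to the active strain indicates lower plasma membrane PIP2. If labeling persists, take it as evidence that substantial depletion did not occur, and check that the enzyme was induced.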